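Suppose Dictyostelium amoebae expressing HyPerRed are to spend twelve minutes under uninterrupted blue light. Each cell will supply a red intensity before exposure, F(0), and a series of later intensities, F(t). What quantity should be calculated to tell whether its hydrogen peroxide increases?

Divide F(t)/F(0) by the mean F(t)/F(0) of separate cells carrying peroxide-insensitive C199S, matched for time, light intensity and imaging.

The sensor's normalized signal is its peroxide response P multiplied by a fading factor B. C199S supplies B alone, provided both fade proportionally alike, so PB/B = P.

In blue-lit budding yeast, PB stays briefly flat and then falls despite rising peroxide, probably through bleaching. Amoebae may differ, so skip the division if C199S drifts far less than the expected signal throughout. Otherwise divide, and read P above 1 as increased peroxide.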